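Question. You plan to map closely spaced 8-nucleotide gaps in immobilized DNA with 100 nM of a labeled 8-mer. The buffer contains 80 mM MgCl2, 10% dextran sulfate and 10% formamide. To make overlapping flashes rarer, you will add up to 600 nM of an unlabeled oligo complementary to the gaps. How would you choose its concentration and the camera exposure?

Model answer. The reporter shares its site with a rival, and the exposure depends on how long the reporter stays. A rival certainly takes empty sites, but it may also cut short visits already under way, perhaps by invading a partly released contact.

Here the unlabeled oligo is the rival. An exposure chosen from probe-only flashes could be too long, leaving brief events buried in background and the map less precise than predicted.

A complementary competitor at 100–600 nM can markedly shorten probe dwell in a gap, even without a designed toehold. The mechanism is unproven and laboratories report mixed results, so test it on well-separated gaps first. Record at 0, 100, 300 and 600 nM, with matched and single-mismatch competitors in separate series, expecting a much weaker effect from the mismatch. At each concentration, fit the dwell distribution and count localizations per molecule. Repeat with shorter exposures to look for missed events. Choose the lowest concentration that separates the flashes, and set the exposure from the dwell measured at that concentration.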